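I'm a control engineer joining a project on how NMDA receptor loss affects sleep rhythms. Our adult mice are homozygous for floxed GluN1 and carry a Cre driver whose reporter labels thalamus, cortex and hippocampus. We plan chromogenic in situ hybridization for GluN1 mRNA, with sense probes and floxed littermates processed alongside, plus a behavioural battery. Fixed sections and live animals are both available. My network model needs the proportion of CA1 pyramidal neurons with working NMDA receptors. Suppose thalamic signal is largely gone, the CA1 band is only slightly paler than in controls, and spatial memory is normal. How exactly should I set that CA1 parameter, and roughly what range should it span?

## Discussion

The parameter is a fraction of cells with functional receptors, whereas the stain reports pooled mRNA, so the question is whether one can be converted into the other. The reporter cannot supply the number, because different floxed loci recombine with different efficiencies. Deletion in CA1 could well be patchy despite widespread labelling.

A probe that detects a leftover truncated transcript, or binds nonspecifically, could conceal deletion. The loss of thalamic signal makes both unlikely, and the sense probes provide a further check on background.

The stain's response curve is more troublesome. Chromogenic detection is enzymatically amplified and saturates, and CA1 pyramidal cells are tightly packed and rich in GluN1 mRNA. Surviving positive cells overlap negative ones through the section thickness, so the band can remain dark after a substantial fraction has lost the gene. Littermates processed alongside do not correct this compression. Slight pallor could mean either slight or extensive loss.

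Normal spatial memory does not resolve the ambiguity, since a partial population can support performance and some spatial tasks tolerate considerable hippocampal NMDA receptor loss. Both readouts are effectively saturating sensors, so setting the parameter near 0.9 carries a real risk of overestimation.

It should instead be measured in slices from the live animals, at the age used for sleep recording. Patch CA1 pyramidal cells without selecting by reporter, and score each for a slow, APV-sensitive synaptic current at +40 mV, using its AMPA response to confirm effective stimulation and littermates to define normal. About fifty cells across five or more mice would give a 95% interval of roughly 14 percentage points either way, wider if animals differ.

Until then, sweep approximately 0.2 to 1.0. That range is a judgement rather than a confidence interval, and the final value should be the measured fraction of responding cells.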